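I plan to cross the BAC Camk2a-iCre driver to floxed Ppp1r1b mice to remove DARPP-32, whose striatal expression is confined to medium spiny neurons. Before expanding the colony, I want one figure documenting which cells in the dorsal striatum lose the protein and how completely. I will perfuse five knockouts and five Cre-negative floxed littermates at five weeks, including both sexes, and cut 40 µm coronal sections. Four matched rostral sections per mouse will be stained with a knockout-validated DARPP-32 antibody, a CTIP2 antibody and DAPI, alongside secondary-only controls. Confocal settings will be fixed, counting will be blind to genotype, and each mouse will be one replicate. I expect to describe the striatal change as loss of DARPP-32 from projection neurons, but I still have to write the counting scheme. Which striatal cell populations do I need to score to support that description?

Because striatal DARPP-32 is confined to medium spiny neurons, they are the only cells there that can lose it. Cre activity in interneurons or glia would not change my description, so staining for those populations would add nothing. What I need is a way to recognise projection neurons once DARPP-32 has gone, and nuclear CTIP2 provides that. I have no particular reason to expect it to depend on DARPP-32.

Completeness is less certain. Camk2a drivers are most familiar as tools for cortex and hippocampus, and efficient deletion in pyramidal cells does not guarantee it in striatum. At five weeks, an abundant protein might also linger after recent recombination. Either could leave positive cells, but scoring individual CTIP2 cells will reveal them. Reading the soma in a single optical plane through the nucleus should keep surrounding positive processes from confusing the call.

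Do I need to separate direct and indirect pathway neurons? Both express CaMKIIα and CTIP2, and each makes up roughly half the population. If 95% of CTIP2 cells lose DARPP-32, then even with every spared cell in one pathway, about 90% of that pathway has lost it. If only half lose it, I could not distinguish random mosaicism from a pathway preference. Even then, loss from that fraction of projection neurons would be an accurate description. Subtype markers would serve a further claim that I am not making.

Could neurons disappear and so escape the count? That seems unlikely after removing this signalling protein, and the same counts will give me CTIP2 cell density in each genotype anyway. The validated antibody, littermates and fixed settings make failed staining unlikely to pass for deletion.

I am confident that one population is enough, so I will go ahead with the planned stains. I will select CTIP2-positive cells across the dorsal striatum without viewing the DARPP-32 channel, then score each for detectable DARPP-32. The figure will show the percentage positive for each mouse, and the text will state the measured extent of loss from projection neurons in the rostral dorsal striatum at five weeks.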